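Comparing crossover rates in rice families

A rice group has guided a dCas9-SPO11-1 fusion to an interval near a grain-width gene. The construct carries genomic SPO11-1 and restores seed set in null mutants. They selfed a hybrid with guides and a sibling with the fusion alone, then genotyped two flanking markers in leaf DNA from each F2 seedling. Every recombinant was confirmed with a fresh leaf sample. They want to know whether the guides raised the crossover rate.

The ordinary ratio is appropriate here. For each family, divide the number of recombinant chromosomes by twice the number of plants scored, because each plant represents two meioses. Divide the guided family's rate by the control rate. With recombinant counts a and b, an approximate 95% interval is the ratio multiplied by exp(±1.96√(1/a + 1/b)). Use an exact interval if counts are small.

A correction is needed when short intervals are typed by digital PCR on pollen nuclei. False recombinants can then be as common as true ones, so mixed parental pollen is run alongside and its rate subtracted. These calls, however, come from individual seedlings and were confirmed in fresh tissue. There is no such background to remove.

The construct needs no change either. A cDNA fusion would be doubtful in rice, where it can fail to rescue spo11-1 mutants, but this one retains its introns and restores fertility.

Report the ratio as calculated. Since laboratories have had mixed success with targeted stimulation, check any increase in another family.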